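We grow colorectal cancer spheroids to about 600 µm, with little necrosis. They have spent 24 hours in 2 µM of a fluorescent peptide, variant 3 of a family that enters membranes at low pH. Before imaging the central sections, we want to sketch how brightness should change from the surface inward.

Signal after washing is adsorbed peptide plus inserted peptide accumulated over time. Delivery alone would predict fading inward. However, this peptide, pHLIP, probably stays put once acidity drives insertion, so a day of accumulation outweighs limited penetration.

Adsorption makes the outer 50 µm moderately bright. At roughly 50-100 µm, both terms are small, leaving a trough. Deeper, insertion dominates, so sketch a core much brighter than the rim.

Evidence covers only one colorectal line. Check yours with non-inserting K-pHLIP, which should label the rim but leave the core dark.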